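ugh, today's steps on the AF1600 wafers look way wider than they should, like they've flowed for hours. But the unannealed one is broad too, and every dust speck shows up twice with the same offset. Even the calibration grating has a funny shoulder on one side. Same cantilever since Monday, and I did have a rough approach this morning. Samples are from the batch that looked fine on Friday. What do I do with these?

Change the cantilever and rescan before doing anything to the samples. You almost certainly damaged the tip on that rough approach. Specks repeated at a fixed offset are the signature of a double tip, and the grating shoulder and broad unannealed step both point to the probe. Your wafers are probably fine.

Approach gently with the new one and image the grating first. Once the shoulder has gone and specks appear singly, scan the unannealed step with Friday's settings. If it matches Friday's profile, remeasure the rest. Mark everything since the rough approach as suspect, and don't try to deconvolve it, because the tip shape is unknown and width errors are roughly quadrupled in a fitted viscosity. Hold off on further annealing until you have those replacement scans.

If the doubling persists, reseat the chip, realign the laser and try a probe from another box. If the grating looks clean but the steps are still broad, compare trace and retrace at a slower scan speed to check for feedback lag. Only then check whether the samples got warm or met solvent vapour, which is worth doing if the extra width runs to microns, more than a damaged tip usually adds.

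Save today's grating image for comparison, and make a quick grating scan routine after any hard landing.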